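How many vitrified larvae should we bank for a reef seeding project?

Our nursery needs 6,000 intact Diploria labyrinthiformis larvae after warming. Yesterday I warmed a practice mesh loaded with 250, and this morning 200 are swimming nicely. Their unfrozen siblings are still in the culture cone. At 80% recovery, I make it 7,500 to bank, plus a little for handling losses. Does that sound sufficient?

The swimmers in a warmed dish can come from two sources. Some are larvae that stayed whole, while others are apparently pieces of cracked larvae that look and swim normally. Your 200 could come from far fewer than 200 animals, so 7,500 could be too low by a factor of two or three, or more if few stay whole.

Recount at 24 hours, accepting only well-formed bodies that swim forward. Then photograph a random 100 of those and 100 unfrozen siblings against a micrometer. Take b as half the length and c as half the width, and compare the distributions of V = (4/3)πb²c. Cryoprotectant-only siblings help distinguish simple shrinkage.

If sizes match, divide 6,000 by your recounted recovery fraction. If the warmed ones are much smaller, that fraction is only a ceiling. For a provisional budget, use only swimmers above the siblings' fifth volume percentile, and see how other cutoffs change the answer. This correction is unvalidated, and natural size variation prevents any clean separation.

Evidence on breakage is still sparse, so repeat the check on several meshes. Small swimmers may be useful too, but test their settlement before relying on them.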